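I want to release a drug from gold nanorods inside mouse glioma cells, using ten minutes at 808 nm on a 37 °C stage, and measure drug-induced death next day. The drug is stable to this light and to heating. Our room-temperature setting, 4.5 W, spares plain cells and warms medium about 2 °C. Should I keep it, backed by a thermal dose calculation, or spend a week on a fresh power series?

Best answer: People usually worry about destroying the payload, but you say yours withstands both light and heat.

Look instead at what the calculation assumes: that a small change, measured in bulk under one condition, describes what the vulnerable part experiences under another. With plenty of headroom, an underestimate goes unnoticed. Remove the headroom and the same error can separate survival from death.

You would enter 39 °C and get a negligible dose. Yet damage begins around 41–45 °C, and the cells under the beam may be warmer than your probe says. That is probably why the calculation fails, although the cause isn't established. You could end up reporting laser injury as successful drug release.

Spend the week. Going from room temperature to 37 °C can leave particle-free cells tolerating only about a third to a fifth as much power, so assume that 4.5 W will hurt them. The exact limit depends on your rig. Begin near a tenth, at 0.5 W, and climb in 0.5 W steps to 2.5 W, using your final plate, volume and exposure. Compare next-day metabolism and counts with unlit wells held on the stage equally long. Pick a setting below the first drop, then test release there, including irradiated drug-free nanorods to account for particle heating.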